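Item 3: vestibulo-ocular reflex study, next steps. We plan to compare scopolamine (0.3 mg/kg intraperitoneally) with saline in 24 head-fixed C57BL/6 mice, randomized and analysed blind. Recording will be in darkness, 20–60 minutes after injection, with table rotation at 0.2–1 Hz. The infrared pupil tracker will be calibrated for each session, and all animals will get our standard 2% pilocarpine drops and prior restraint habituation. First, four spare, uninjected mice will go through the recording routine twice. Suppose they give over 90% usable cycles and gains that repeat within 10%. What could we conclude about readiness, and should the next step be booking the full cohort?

The four spare mice would tell you whether the restraint, table, calibration and tracker work together, and gains repeating within 10% would be reassuring on all of those. Habituation should limit struggling, session calibration handles differences in camera position, and 0.2–1 Hz is a reasonable range for the mouse reflex. What matters for booking is whether those mice have the same eyes, from the tracker's point of view, as the animals you will treat.

In darkness a mouse's pupil opens so widely that the lids can hide its edge, which is why you use pilocarpine. But pilocarpine constricts the pupil through muscarinic receptors, and scopolamine blocks those receptors. A systemic dose of 0.3 mg/kg can be expected to reach the iris and be active during your recording window. The concentrated drops might compete well enough to keep the pupil trackable, but uninjected mice cannot tell you whether they do.

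If they don't, you would lose cycles mainly in the scopolamine group, and the surviving cycles could give biased gains because a clipped pupil has a misplaced centre. That could look like a vestibular drug effect. Randomization and blind analysis would not remove an error caused by the treatment itself, and calibration cannot restore a hidden pupil edge or necessarily hold if the diameter changes afterwards.

A pass would therefore establish readiness for control recordings only, and I would hold the booking for one amended pilot. Give the same four mice saline in one session and scopolamine in the other, on separate days with the usual drops, and follow pupil diameter, usable cycles and calibration stability throughout the 20–60 minutes. Don't require matching gains, since a real drug effect could change them. If the pupil stays fully visible, with stable calibration and over 90% usable cycles under scopolamine, book the cohort. If it doesn't, move both groups to a method that does not depend on the pupil, such as magnetic eye tracking, and establish that before committing the 24 animals.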